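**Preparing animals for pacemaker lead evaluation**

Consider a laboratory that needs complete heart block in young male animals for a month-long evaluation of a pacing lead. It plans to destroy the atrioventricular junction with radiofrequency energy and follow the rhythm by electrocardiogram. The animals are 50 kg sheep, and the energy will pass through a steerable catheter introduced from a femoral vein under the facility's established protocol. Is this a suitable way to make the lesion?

An ablation plan should be judged by how the electrode meets the heart. In male Sprague-Dawley rats near 200 g, an electrosurgical needle driven in from outside and activated at 20–25 W often sticks, with lethal hemorrhage. That experience varies among laboratories, so rat surgeons should pilot their electrode, with a blunt surface tip as the alternative to a needle.

The sheep's electrode arrives through a vein and lies against the inner lining of the heart. No needle is embedded in the wall or pulled out of it. Catheter ablation is an established procedure in large animals, and the rat problem gives no reason to alter it.

Under the usual anesthesia and analgesia, place a backup ventricular pacing lead. Locate the junction using fluoroscopy and the His bundle electrogram, then ablate at the protocol's settings. Confirm that atrial beats no longer conduct, observe for the customary waiting period, and start permanent pacing. The laboratory should proceed with its catheter protocol as written.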